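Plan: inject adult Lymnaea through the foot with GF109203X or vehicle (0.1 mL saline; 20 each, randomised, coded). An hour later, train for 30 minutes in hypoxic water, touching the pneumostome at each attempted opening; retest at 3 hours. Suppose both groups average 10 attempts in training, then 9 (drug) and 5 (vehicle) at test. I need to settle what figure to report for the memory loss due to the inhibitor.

Your comparison runs across both groups and sessions, so it is worth checking what cancels in each. Handling, injection volume and hypoxia are shared by the groups, as is any solvent used for the inhibitor, provided your vehicle contains it too. What would not cancel is a direct drug effect on breathing. However, both groups make 10 attempts an hour after injection, when the drug should already be acting. To explain your result, it would have to leave breathing untouched then and nearly double it hours later, which is unlikely.

The sessions also differ, because the snails at test have already experienced hypoxia and touching. If part of the vehicle group's fall were fatigue or general sensitisation, it would cancel from the difference between groups but remain in the denominator of a percentage loss. There is little room for that here. Suppression in this preparation normally depends on the touch being contingent on opening, and the drug group had the same number of touches yet fell by only one attempt. Even if that whole attempt were nonspecific, your estimate would move from 80% to 100%, leaving the interpretation intact.

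I would report that attempts fell by 50% with vehicle and 10% with inhibitor, a difference of four attempts, or 40 percentage points. That amounts to losing about 80% of the memory shown by controls at three hours. Put the confidence interval on the four-attempt difference, and treat the 80% as approximate. Since you injected before training, describe it as impaired memory without assigning it specifically to acquisition, consolidation or recall.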